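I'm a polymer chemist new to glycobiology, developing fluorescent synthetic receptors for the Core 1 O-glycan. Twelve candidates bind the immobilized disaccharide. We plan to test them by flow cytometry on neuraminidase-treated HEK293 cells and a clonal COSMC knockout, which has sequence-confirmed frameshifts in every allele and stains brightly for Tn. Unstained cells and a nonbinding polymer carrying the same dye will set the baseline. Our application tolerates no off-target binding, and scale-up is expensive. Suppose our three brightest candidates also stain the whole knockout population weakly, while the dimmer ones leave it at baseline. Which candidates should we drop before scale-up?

Rejecting a candidate for staining the knockout requires that those cells carry no Core 1. Frameshifts in every allele of a clone make surviving COSMC unlikely, and contaminating parental cells would give a bright subpopulation instead of a uniform weak shift. The control polymer makes dye stickiness an unlikely explanation too.

However, COSMC does not make Core 1. It is the folding chaperone for the enzyme that does, C1GALT1, whose gene remains intact. If a little enzyme folds unaided, every cell could retain some Core 1, which neuraminidase would expose. Bright Tn staining shows that much of the extension has failed, but cannot show that all of it has. Neither sequencing nor the baseline controls would detect such a remainder.

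Trace Core 1 would produce just the pattern described, with the strongest receptors detecting it and the weaker ones falling below background. Real cross-reaction is also plausible, since the knockout displays abundant Tn, which shares its GalNAc with the target. These data cannot separate the two explanations. Nor do they clear the dimmer candidates, which could have the same proportional cross-reactivity without a visible signal.

Residual target is not proven, but it is a serious enough possibility that no candidate should be dropped on this result. Before scale-up, retest them on an identically treated C1GALT1 knockout, which should keep the abundant Tn while removing the enzyme itself. Use concentrations that give comparable parental staining where possible, so that dimness cannot pass for selectivity. Drop those that still stain this line. If the three brightest fall to baseline, they were most likely detecting real Core 1 and become the leading candidates.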